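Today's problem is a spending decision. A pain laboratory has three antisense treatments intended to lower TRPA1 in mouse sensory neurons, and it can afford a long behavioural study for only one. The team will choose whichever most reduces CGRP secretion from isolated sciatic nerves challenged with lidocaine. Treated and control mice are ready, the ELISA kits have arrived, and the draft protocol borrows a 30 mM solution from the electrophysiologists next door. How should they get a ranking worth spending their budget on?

Change the lidocaine to 10 mM before anyone dissects a nerve. The ranking depends on release falling when TRPA1 is lost, and at 10 mM it falls by more than nine tenths.

Why not keep the stronger solution? At 30 mM, normal nerves actually secrete less, while nerves without the channels secrete more, through a separate route that draws partly on internal calcium stores. The two meet. An excellent antisense treatment could therefore look useless, and the team might fund the wrong one or abandon all three.

Here is the bench work. Gas synthetic interstitial fluid, containing 1.5 mM calcium, with carbogen. Dissolve lidocaine hydrochloride monohydrate in some of it at 2.89 mg/mL, or use 2.71 mg/mL of the anhydrous salt, and check that the pH is 7.4. Wash the nerves for half an hour at 32°C. At that same temperature, give each four five-minute incubations: buffer, buffer, lidocaine, buffer. Challenge a nerve only once, since it can desensitise. Assay the fractions for CGRP and take the third minus the second.

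Now compare each treatment with its control by a Mann–Whitney test, allowing for the three comparisons. Rank the candidates by the fraction of control release they remove. Partial knockdown should give an intermediate reduction, and candidates with widely overlapping results should count as tied.

Notice what the winner has not proved. Losing TRPV1 would suppress release just as thoroughly, so selectivity for TRPA1 needs a separate test.

If there is tissue to spare, verify that the stimulus fails in double knockouts or in calcium-free buffer. If there is none, put everything into 10 mM. The evidence covers only two concentrations at five minutes, so I cannot tell you that ten is optimal, but it does let this team see the effect it is paying for.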